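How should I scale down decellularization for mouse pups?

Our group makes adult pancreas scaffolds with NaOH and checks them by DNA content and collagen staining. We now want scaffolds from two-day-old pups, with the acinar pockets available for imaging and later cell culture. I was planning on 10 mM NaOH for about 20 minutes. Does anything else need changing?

Newborn pancreatic matrix appears to depend on its cells for support. Even your mild treatment will leave a dense clump, which could still pass both your checks.

The essential change is a short crosslink before anything disrupts the cells. Give freshly dissected organs 5 minutes at room temperature in 5 mM EDC hydrochloride, made fresh in 0.1 M MES, pH 4.7, without Tris or EDTA. Unlike aldehydes, this carbodiimide is believed to act outside intact cells, leaving their contents removable.

Follow with 2 hours of acetone (swap it halfway), your NaOH just until transparency, and 2 hours of DNase I (about 500 U, 37°C). Shake throughout, rinsing well in ultrapure water after every reagent. Wash for three days in PBS containing penicillin and streptomycin, then soak for 4 hours in medium.

This rests on qualitative imaging, so include native and no-EDC controls. Check that the pockets stay open, with continuous laminin and collagen IV outlines. Also verify that nuclei, cytoplasm and E-cadherin disappear, because too much EDC could tether surface proteins.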